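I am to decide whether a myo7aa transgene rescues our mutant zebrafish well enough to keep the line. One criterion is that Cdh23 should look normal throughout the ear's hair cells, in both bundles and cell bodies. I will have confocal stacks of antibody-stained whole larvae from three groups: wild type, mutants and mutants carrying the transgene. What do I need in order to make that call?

These stacks arise from primary antibody binding Cdh23 and a detection reagent turning that binding into light. Any pool below the reagent's limit comes out black. With a fluorophore-conjugated secondary, that includes the cell-body pool even in wild type, while bundles stain in mutants too. I could therefore pass a useless transgene as a rescue.

Amplification reveals wild-type cell-body staining that is drastically reduced in myo7aa mutants, which gives the transgene something to restore. After primary at 1:500, I'll use biotinylated secondary at 1:250, each overnight at 4°C. Avidin-biotin-peroxidase complex follows for 25 minutes, then fluorescent tyramide at 1:50 for 20 minutes, with washes between reagents.

All three groups must be developed identically, and bundles and cell bodies need separate scores. I won't quote a percentage of protein restored, because amplified brightness doesn't measure that.

I'll count this criterion as met only if wild-type cell bodies stain, plain mutants show the reduction, and carriers resemble wild type in both compartments.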